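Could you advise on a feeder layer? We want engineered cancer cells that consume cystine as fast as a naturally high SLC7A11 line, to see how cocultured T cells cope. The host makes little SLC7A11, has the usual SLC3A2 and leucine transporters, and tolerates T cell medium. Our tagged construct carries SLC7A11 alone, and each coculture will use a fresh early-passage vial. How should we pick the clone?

Most people would worry about the transgene fading over months of culture, but your fresh vials take care of that. I'd look at the fact that you are raising one member of a working pair while its partner stays fixed. When a partner has other takers, extra copies of the first member may sit idle.

Enzymologists meet something similar when they add purified oxygenase to a cell extract that supplies its helper proteins. More enzyme can even slow the reaction, probably because the helpers get spread over incomplete complexes.

Your SLC7A11 needs SLC3A2 to reach the surface, and the leucine transporters already use it. Uptake should still rise, but introduced SLC7A11 tends to deliver less per unit of protein than endogenous SLC7A11, probably for that reason. A clone picked for its matching band would consume too little cystine, and your T cells could seem more resilient than they are.

So pick by measured uptake. Include clones with bands well above the natural line's, and test them unstressed beside that line and the host. Use 5 µM cystine with 0.04 µCi of [14C]cystine per well of a 12-well plate, a time in the linear range, and an erastin control. Match background-corrected counts per cell, and expect the right clone to have the heavier band.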